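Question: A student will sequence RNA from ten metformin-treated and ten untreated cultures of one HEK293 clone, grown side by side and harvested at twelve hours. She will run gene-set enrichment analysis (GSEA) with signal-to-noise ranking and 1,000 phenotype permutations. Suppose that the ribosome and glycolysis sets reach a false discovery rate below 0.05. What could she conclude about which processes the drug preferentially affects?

Model answer: The sets are compared on a calculated score, while differing in another quantity that enters the calculation. Differences in that quantity can then pass for the effect of interest. Yeast mutants scored by volume gained before committing to division show this: slow growers gain less, and seem to lack a brake on division even when their timing is normal.

Here the extra quantity is read count. Clonal cultures often have low dispersion, meaning little variation beyond counting noise, and signal-to-noise scores then increase with count at a fixed fold change. Both sets contain abundant transcripts. If a few of these change, they earn extreme scores that vanish when labels are shuffled. She could thus report preferential effects on sets with only their fair share of changed genes.

She cannot yet claim enrichment, because phenotype permutation gives false positives at low dispersion even with ten replicates. She should estimate dispersions in edgeR, inspect score boxplots for successive 1,000-gene bins of mean count, and see whether a few abundant genes drive each hit. Steady widening calls for unweighted preranked GSEA with gene-set permutation, cross-checked with camera to allow for gene correlation. A flat spread with dispersions mostly above 0.1 would support her original analysis.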